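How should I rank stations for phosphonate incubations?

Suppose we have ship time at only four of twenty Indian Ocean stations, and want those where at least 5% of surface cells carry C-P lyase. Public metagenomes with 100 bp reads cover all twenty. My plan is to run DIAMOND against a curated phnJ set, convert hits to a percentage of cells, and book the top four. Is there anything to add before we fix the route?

Add phnI and phnM before you rank anything. They nearly always accompany phnJ in reference genomes, so all three should give the same percentage. In much of the surface ocean, however, short-read searches put phnJ about ten times above phnI, with phnM also far below phnJ. This happens even with curated references and gene-specific cutoffs. If a station scored 10% by phnJ, it might score 1% by phnI, on the other side of your threshold.

1. Search each library for all three genes against residue-curated references. Start at 60% identity for phnJ, 55% for phnM and 50% for phnI.
2. Count recA, atpD, tufA, gyrB and hsp70. Divide each count by its gene's length, and average the five to get a baseline.
3. For each phn gene, calculate 100 × (hits ÷ gene length ÷ mean copies per carrier genome) ÷ baseline.
4. Compare the three percentages, the taxonomy of their best hits and the station rankings they give. This step matters most. Agreement within twofold is attainable, as it is in the Mediterranean. Watch for phnJ matching Actinomycetia while phnI matches Alphaproteobacteria.
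5. If one lineage supplies an excess, search about 100 of those reads against a general protein database. Check whether its genomes carry the partner genes, and whether your references include them.
6. Remove hits shown to be false or add missing references, then recount and compare again. This is the first repair to try, though it may not close the gap.

Don't simply adopt the smallest number. Fragments of other proteins might inflate phnJ, but incomplete references might instead hide phnI.

Give priority to stations where the three genes agree and exceed 5%. List conflicting stations as unresolved, with all three percentages, and if you need them to fill the route, book them as exploratory stops.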